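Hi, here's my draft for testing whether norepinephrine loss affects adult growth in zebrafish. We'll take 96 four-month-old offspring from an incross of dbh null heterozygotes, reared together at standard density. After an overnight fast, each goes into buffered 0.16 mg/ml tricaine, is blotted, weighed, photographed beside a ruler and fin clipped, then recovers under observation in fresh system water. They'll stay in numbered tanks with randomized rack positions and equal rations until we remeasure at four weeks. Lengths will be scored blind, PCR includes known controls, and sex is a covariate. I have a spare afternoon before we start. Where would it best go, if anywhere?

The balance and photographs will record size changes in fish that survive handling and return four weeks later. You want differences between genotypes to mean that norepinephrine affects growth. That requires correct genotypes, comparable husbandry, unbiased measurement, and a baseline procedure that treats the groups alike.

Most of this is covered. Siblings reared together limit background differences, PCR controls support the calls, and randomized positions, equal rations, blinding and the sex covariate address the obvious confounders. About 24 nulls are expected, although reduced earlier survival could lower that number.

But is identical anesthesia an equivalent experience for every genotype? The tricaine concentration is routine for normal adults. Norepinephrine, however, supports arousal and cardiovascular responses to stress, and these fish will be fasted, anesthetized and held out of water for several manipulations. Nulls could go deeper, recover slowly or die. That is a risk rather than a certainty, but it follows directly from the missing enzyme. It could leave you with a selected group of survivors, or a handling setback that resembles poor growth.

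Would watching recovery catch it? You would see individual fish struggling, but without genotypes you might not recognize the pattern until much of the cohort had been exposed. Buffering prevents acid stress and does nothing to establish that nulls tolerate the dose.

I would spend the afternoon on a small trial of the complete procedure, including the fast, timing the return of upright swimming. Use a few known nulls and siblings if available. Otherwise take about twelve fish from the cross, preferably spares, one at a time, and genotype their clips. That should include about three nulls, enough to expose a gross problem, though not a subtle one.

If the nulls recover like their siblings, start as drafted. If they recover markedly late or fail to recover, hold the main cohort, establish a lighter, shorter exposure that they tolerate, and use it for every genotype at both measurements.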